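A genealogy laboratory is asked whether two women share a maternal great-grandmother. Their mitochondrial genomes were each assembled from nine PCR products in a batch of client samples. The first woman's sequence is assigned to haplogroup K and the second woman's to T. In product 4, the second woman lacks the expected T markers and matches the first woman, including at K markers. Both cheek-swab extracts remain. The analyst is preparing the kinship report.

Hold the report, and amplify both product 4 and the rest of the second woman's genome afresh from her extract.

**1. Why is repeating product 4 insufficient?**

Mitochondrial DNA does not recombine, so a K segment within a T genome suggests a handling error. The lone segment is usually the stray, but it may be her only authentic one. Reproducing it leaves untested the eight products on which an exclusion would rest.

**2. What is the minimum useful retest?**

Sequence all of product 4, including overlaps, and at least one other product at positions separating K from T. Start from extracted DNA, since old amplicons retain any exchange, and assign each result independently. Test every product if DNA is plentiful.

**3. How do the outcomes affect the report?**

If both read T, replace product 4 in full and verify markers and overlaps before reporting an exclusion. If both read K, resequence her entire genome and compare again, because the women may be related. If K and T persist, examine contamination and nuclear copies before concluding anything.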